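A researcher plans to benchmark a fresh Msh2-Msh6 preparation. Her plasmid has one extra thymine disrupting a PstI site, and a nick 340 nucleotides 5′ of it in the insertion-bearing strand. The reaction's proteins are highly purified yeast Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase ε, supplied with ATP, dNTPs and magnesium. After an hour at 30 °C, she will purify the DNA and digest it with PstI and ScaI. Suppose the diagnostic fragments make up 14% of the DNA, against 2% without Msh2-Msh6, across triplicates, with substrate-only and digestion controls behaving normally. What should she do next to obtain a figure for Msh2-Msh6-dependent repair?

The diagnostic fragments appear when the PstI site becomes a cleavable duplex. Because the extra thymine lies in the nicked strand, excision from the nick past the insertion, followed by copying of the continuous strand, restores the site. The question is whether anything makes that signal misrepresent repair.

The mixture lacks Mlh1-Pms1, but a nick on the 5′ side already gives Exo1 an entry point from which it travels toward the insertion, so no further incision is needed. It also lacks ligase, which leaves the product nicked. PstI only needs its own recognition region to be intact and double-stranded, however, so an unsealed nick elsewhere does not prevent scoring.

Next, the enzymes might restore the site without recognizing the insertion. A polymerase could displace the old strand from the nick, but polymerase ε is poor at strand displacement, and 340 nucleotides is a long way. Its proofreading nuclease moves away from the insertion when starting at this nick. Exo1 can perform some unprompted excision, but that route is present in the reaction without Msh2-Msh6 and is counted in the 2%. A nuclease introduced with the fresh preparation would escape that control, although highly purified protein gives little reason to suspect one.

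Finally, excision without resynthesis could leave the site single-stranded. Such molecules resist PstI and are rightly excluded, since they have not been repaired. The normal substrate-only and digestion controls deal with pre-existing cleavable plasmid and incomplete cutting. Both percentages are fractions of the total DNA measured in the same way, so they can be compared directly.

She should simply subtract the background: 14% minus 2% gives 12% of the substrate repaired in an Msh2-Msh6-dependent manner in one hour at 30 °C. She can report that difference, with its uncertainty calculated from the triplicates, as the benchmark under these conditions. There is good reason to be confident in this reading, and no additional experiment is needed to obtain it.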